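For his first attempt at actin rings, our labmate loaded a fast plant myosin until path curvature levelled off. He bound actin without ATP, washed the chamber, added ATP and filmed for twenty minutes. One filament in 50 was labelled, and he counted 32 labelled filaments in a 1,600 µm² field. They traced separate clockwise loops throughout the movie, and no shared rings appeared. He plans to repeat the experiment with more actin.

More actin is the right next step. Extra filaments work against rings when the surface already carries several tens per square micrometre, where crowding seems to lock them into streams along the perfusion axis. His count gives 32 ÷ (1,600 × 0.02) = 1 filament/µm². That is well below the 5–20 or so at which gliding actin starts to move collectively, and the separate loops fit that reading. His filaments turn freely but meet too seldom to organise.

He should go ahead and raise the loading, aiming for around 15 filaments/µm². Binding need not scale exactly with concentration, so he should count again, using a smaller labelled fraction to keep individual filaments distinguishable. At one in 500, the target corresponds to about 48 in the same field.

His motor coating, wash and recording time can all stay as they are. He can score rings from ten minutes onwards, accepting those that hold their position and rotate clockwise.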